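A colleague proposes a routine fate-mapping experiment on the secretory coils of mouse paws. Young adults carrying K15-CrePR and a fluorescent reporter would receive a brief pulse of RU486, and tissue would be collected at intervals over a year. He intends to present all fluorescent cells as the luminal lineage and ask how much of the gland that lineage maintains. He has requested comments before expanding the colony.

The plan needs a verified starting population. In adult sweat glands, this driver marks myoepithelial cells in addition to luminal cells, and a pulse as short as two days does so. He could spend a year crediting one layer with the other's progeny.

He should first try induction at postnatal days 5–9, which by report restricts labeling to luminal cells. Other groups' results are mixed, so he must test it using his own reporter and dose. At day 22, he should count labeled cells after co-staining for K8 and either p63 or smooth muscle actin. Luminal labeling must be good, while myoepithelial cells and separately housed vehicle controls must be nearly free of label.

Failure with clean controls calls for a retest at another dose, or a different luminal driver. Labeled controls call for a new reporter or driver and another pilot. After a pass, he should stop dosing, age vehicle controls in parallel, and stain both groups at each collection to catch later leak.

I recommend approving the pilot now and deferring the colony expansion until it passes.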